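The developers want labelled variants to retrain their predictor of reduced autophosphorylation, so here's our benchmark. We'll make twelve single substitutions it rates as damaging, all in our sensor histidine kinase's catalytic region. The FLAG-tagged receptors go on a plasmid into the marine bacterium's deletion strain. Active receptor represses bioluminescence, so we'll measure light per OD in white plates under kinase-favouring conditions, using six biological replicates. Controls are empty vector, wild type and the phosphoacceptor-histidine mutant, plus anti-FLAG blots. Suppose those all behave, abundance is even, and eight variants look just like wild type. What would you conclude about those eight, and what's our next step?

A receptor made from the plasmid reaches the membrane, phosphorylates its histidine and passes that phosphate down a relay. The cell then has hours of growth in which to accumulate phosphorylated regulator and dilute any luciferase it started with. Once there is enough regulator to shut off the light, further phosphate changes nothing I can see. If I give that cell a receptor working at a fifth of the normal rate, it may well go just as dark, particularly with extra receptor copies and conditions chosen to favour the kinase.

Would the controls expose that? Bright empty-vector cells rule out other kinases repressing on their own, and a bright histidine mutant shows that repression needs the phosphoacceptor. Even blots exclude compensation by unusually abundant variants, although every receptor could be equally in excess. Six replicates make noise an unlikely explanation, but cannot resolve differences that the pathway has already flattened. I have the two ends of the scale and nothing to show where half activity would fall.

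There is also the return journey of the phosphate. Many sensor kinases double as phosphatases, and a catalytic-region substitution that weakens both activities could leave the balance nearly unchanged. Lowering expression might reveal saturation, but would leave this ambiguity intact.

The eight could really be normal, and the predictor wrong. However, it predicts reduced autophosphorylation, so labelling partly impaired variants as normal would train it away from correct answers.

I would conclude only that these eight retain enough net activity to repress luminescence under these conditions, and withhold their autophosphorylation labels. The next step is a direct, early time course with gamma-labelled ATP on membranes containing matched amounts of receptor, with wild type and the histidine mutant alongside. If the receptor carries its own receiver domain, disable that aspartate throughout so phosphate does not drain away. Variants with slower initial rates get labelled as reduced, with the measured value, and those matching wild type within useful precision go to the developers as prediction errors.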